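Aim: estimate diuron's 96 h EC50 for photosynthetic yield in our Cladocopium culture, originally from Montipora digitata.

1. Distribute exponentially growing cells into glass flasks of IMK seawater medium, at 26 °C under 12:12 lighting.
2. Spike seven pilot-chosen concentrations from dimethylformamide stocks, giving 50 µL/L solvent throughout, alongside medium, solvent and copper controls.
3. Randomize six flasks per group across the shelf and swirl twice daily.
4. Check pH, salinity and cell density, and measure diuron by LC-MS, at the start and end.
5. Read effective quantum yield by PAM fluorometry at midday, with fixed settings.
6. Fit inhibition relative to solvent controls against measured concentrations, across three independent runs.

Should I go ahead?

My first question is whether the cells will see the intended dose. Diuron should inhibit photosystem II at roughly a few micrograms per litre, around ten thousand times below its solubility, so precipitation is unlikely. It is stable over four days and adsorbs little to glass. Could the cells mop it up? Assuming a hundred thousand cells per millilitre and a few million binding sites each, I get roughly 0.5 nM of sites against about 10 nM of diuron. That is a small loss, and measuring concentrations at both ends would capture a larger one.

The dimethylformamide comes to 0.005%, which is unlikely to affect yield. It is matched across doses, and the medium and solvent controls would expose any effect. Even a 100 µg/L treatment needs only a 2 g/L stock, which dissolves easily. The chelator in IMK could weaken the copper response, but that would not alter the diuron curve.

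Next I wonder whether anything runs out. Cladocopium generally takes a few days to double, so I expect roughly two- to fourfold growth, well within the medium's nutrients. Inorganic carbon, at about 2 mM, is tighter: dense controls could draw it down, raise the pH and lose yield, making inhibition look smaller. Slow growth and swirling limit that risk, and the pH and density checks would reveal it.

Timing also looks sound. Diuron binds within minutes to hours, so inhibition will be well established by 96 hours. Effective yield depends on ambient light and time of day, which the randomized positions and consistent midday readings address. Inhibited flasks will hold fewer cells, but yield is a ratio, and a few-fold density difference should stay within the fluorometer's working range.

I would go ahead as planned. I am fairly confident that the remaining risks are small or would show up in the checks already included.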